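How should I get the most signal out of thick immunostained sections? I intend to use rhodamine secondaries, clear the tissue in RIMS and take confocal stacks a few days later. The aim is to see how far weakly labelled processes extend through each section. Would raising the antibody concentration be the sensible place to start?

The brightness in a stack comes from how much dye is bound, how well it fluoresces in its surroundings and how much light escapes the tissue. More antibody addresses only the first. RIMS affects the second, because its iohexol dims xanthenes such as rhodamine, and lower concentrations dim them less.

Try OPTIClear, which replaces some iohexol with other solutes. It is 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine (all w/v in water), brought to pH 7–8 with HCl. Soak sections for six hours or more at 37 °C and image in that solution.

Record spare stained sections in buffer first, then in one medium or the other without touching the settings. Compare signal over background at the surface and your working depth, once equilibrated and again after your few days' wait.

Can you count on an improvement? No. Some dimming remains, and the impression that human brain staining lasts better in OPTIClear hasn't been put into numbers. Adopt it if your faint processes gain contrast, and stay with RIMS if they show equally well.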